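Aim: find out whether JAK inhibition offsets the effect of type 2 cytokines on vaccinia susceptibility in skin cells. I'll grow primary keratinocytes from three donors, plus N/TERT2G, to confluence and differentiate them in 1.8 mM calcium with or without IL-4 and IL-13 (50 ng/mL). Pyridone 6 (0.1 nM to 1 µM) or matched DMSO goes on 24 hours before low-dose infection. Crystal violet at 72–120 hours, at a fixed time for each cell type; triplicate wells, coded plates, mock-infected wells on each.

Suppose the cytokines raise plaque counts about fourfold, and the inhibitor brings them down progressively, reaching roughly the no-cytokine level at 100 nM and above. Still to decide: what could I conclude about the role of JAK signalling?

Let's follow a keratinocyte through this. It reaches confluence, meets high calcium and starts differentiating, while IL-4 and IL-13 signal through JAKs to STAT6 and alter that programme. Pyridone 6 then enters and damps the signal within about an hour, leaving most of a day for transcription and junctions to shift before the virus arrives. The cell needn't be fully normal by then, only less susceptible.

Could we be seeing fewer plaques because the drug makes it a poor host? It spends days with the compound, and at 1 µM other kinases may be affected. But toxicity or a general antiviral action would have to remove about three quarters of the plaques, and we would expect counts to keep falling as the dose rose. Instead they level off near the no-cytokine value from 100 nM, a sensible cellular concentration for this inhibitor. Our mock wells will show monolayer damage, and the drug-treated wells without cytokines will show any general suppression.

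Once infected, our cell also has its interferon signalling blocked, since the drug inhibits all the JAKs. That should favour the virus, however, so it cannot explain the rescue, and vaccinia already blunts interferon strongly.

So, provided the drug alone doesn't cause a comparable fall, we can conclude that the cytokine-induced increase in susceptibility depends on JAK activity, and that inhibition begun 24 hours before infection offsets essentially all of it in these cultures. We can't say which JAK is responsible, or whether the protection comes from differentiation, viral entry or spread.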